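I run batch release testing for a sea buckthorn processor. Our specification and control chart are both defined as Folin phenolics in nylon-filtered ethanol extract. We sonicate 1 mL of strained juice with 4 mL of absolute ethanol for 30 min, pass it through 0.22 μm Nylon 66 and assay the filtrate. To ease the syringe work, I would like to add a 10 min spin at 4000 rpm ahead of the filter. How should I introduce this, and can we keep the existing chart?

You can keep the chart. For this juice, a 10 min spin at 4000 rpm followed by that membrane reads the same as the membrane alone.

Comparability breaks when clarification moves from one side of the colour reaction to the other. Cloudy sea buckthorn extract filtered beforehand reads around a fifth to a third lower than extract filtered once the reaction is complete. Your specification, though, is written for the filtered extract, and both your old and new procedures clarify before any reagent is added. You will still be measuring the quantity on which your limits were set.

Leave the straining and sonication as they are. Spin the extracts in capped tubes to limit evaporation, then put the supernatant through your usual 0.22 μm Nylon 66 filter. React the filtrate and read it at 760 nm with your existing standards and blanks. Record the added step and its start date in the written procedure, and continue to describe results as phenolics in filtered extract. Introduce the spin with the next batch and release against your current limits.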